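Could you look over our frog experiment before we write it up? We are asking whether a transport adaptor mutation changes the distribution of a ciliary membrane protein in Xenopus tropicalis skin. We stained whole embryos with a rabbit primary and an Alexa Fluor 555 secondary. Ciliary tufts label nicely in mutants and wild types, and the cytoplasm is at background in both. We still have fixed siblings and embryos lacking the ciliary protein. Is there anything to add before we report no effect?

Add a more sensitive stain, because your blank wild-type cytoplasm makes a loss there impossible to see. Bright tufts offer little reassurance, as even inefficient transport may supply them.

After the primary, wash, postfix and reblock. Incubate with biotinylated anti-rabbit at 1:250 overnight at 4°C and wash thoroughly. Premix avidin and biotinylated peroxidase for 20 minutes, each 1:100 in azide-free block, and apply for 25 minutes. Wash again, give 20 minutes in fluorescent tyramide at 1:50 in warm amplification buffer, and stop in cold Tris-saline with Tween-20.

Begin with wild types, tuning dilution and timing for clear cytoplasmic signal that is still rising. Only then process all genotypes together. Your embryos lacking the protein should be distinctly dimmer, and leaving out the primary will show background from the detection reagents and tissue.

Keep a parallel Alexa Fluor set for scoring tufts and comparing methods, since the evidence for this approach comes from a different protein and tissue. Score cytoplasm separately, and avoid fold changes because tyramide deposition is nonlinear.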